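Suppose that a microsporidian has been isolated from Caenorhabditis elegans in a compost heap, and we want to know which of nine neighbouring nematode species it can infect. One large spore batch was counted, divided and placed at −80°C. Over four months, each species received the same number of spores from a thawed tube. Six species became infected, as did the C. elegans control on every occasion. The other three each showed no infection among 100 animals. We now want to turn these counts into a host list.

Start with how a count arises. In a simple illustrative model, an animal swallows d spores, and each independently establishes infection with probability q. The chance of infection is then p = 1 − exp(−dq). Counting spores standardizes the dose, but q depends on both the host and the condition of the spores.

In a permissive host, dq can be so large that a steep fall in q leaves p near one. In a marginal host, dq is small and p is roughly dq, so the same fall can push the expected number of infected animals below one. If storage lowers q, the control can therefore pass while a true host scores zero. Our six positives stand, but the three zeros are ambiguous.

No arithmetic on these counts separates poor spores from a resistant host, so we must remove storage from the experiment.

1. Propagate the parasite in live cultures, and time the larvae for purification day.
2. Purify, filter out worms and eggs, count and plate that day, with at most a brief wait on ice. This step matters most.
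3. Divide the preparation equally among the three species and a permissive host, using at least two strains per species. Add a higher dose and spore-free plates.
4. Score meronts and spores at about 72 hours at 23°C, and check negatives again at 120 hours.
5. Complete about three rounds, purifying anew each time and recording spore age, storage history, and infected and total counts.

A species that now turns positive is weakly susceptible. For a remaining zero, solving (1 − p)^n = 0.05 gives a 95% upper bound near 3/n. Report no infection detected, with that bound, for that inoculum.

Direct evidence of the storage loss is slight, and the model does not prove that extra spores would compensate. To check your own stock, test one preparation on a marginal host before and after storage, keeping dose and strain identical.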